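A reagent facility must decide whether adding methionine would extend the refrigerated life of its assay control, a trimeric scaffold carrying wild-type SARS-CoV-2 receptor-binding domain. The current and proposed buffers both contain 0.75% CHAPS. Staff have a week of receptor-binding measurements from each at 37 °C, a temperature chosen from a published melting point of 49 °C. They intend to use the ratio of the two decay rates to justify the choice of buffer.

Collect the rates again near 25 °C, confirming by fluorescence melts in both buffers that this is below the unfolding onset and 10–12 °C below the lower midpoint, Tm. The reason lies in what a decay rate contains.

Suppose folded and unfolded molecules exchange rapidly and suffer permanent damage at rates kF and kU. With unfolded fraction f,

k(observed) = (1 − f)kF + f·kU.

Two-state equilibrium gives

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

where temperatures are in kelvin, R is 8.314 J/mol/K and the unfolding enthalpy ΔH is, illustratively, 300,000 J/mol.

Inserting the detergent-free Tm of 49 °C predicts about 1% unfolded at 37 °C. In 0.75% CHAPS, however, Tm is itself about 37 °C, making f one half. The existing ratio may therefore describe protection of unfolded protein and say little about refrigeration. At 25 °C, f returns to about 1%, making the comparison more relevant.

The evidence that CHAPS causes this shift is indirect, so include a melt without it. Other proteins and detergents can shift in either direction and need fresh curves.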